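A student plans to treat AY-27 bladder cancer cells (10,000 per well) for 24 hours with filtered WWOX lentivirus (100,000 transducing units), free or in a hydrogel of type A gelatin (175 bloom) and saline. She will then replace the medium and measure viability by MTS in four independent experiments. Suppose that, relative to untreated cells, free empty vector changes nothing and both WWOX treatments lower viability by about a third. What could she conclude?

The free WWOX wells differ from untreated wells in receiving viral particles, carried-over producer medium and the gene. The empty vector accounts for the first two and changes nothing, which points to WWOX. That cancellation assumes comparable preparations, since equal transducing units need not mean equal amounts of particles or spent medium. A much lower WWOX titre would require more stock per well. However, about ten units per cell is an ordinary dose, and a harmless control preparation makes it unlikely that a modest mismatch would cost a third of the signal.

The hydrogel wells also contain gelatin and saline, and no stated control cancels these. The carrier might therefore injure or detach cells and have its effect credited to the gene. To explain the result, it would have to cause most of the loss itself while also blocking a virus that produces the same loss when free. That is an improbable coincidence. Gelatin is denatured collagen, routinely used to support cultured cells, and this formulation contains no reactive crosslinker. It melts at 37°C, so it should neither smother the cells nor trap much virus. Replacing the medium also removes most of it before the reading. Empty vector in gelatin would check this directly, but little effect is expected.

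She could reasonably conclude that the WWOX lentivirus lowers AY-27 viability, as measured by MTS, by about a third, and that it works about equally well in gelatin. The loss is most plausibly due to WWOX in both treatments, with no sign that the carrier adds appreciable toxicity or improves delivery under these conditions. MTS alone does not establish whether the cells died, grew more slowly or became less metabolically active.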